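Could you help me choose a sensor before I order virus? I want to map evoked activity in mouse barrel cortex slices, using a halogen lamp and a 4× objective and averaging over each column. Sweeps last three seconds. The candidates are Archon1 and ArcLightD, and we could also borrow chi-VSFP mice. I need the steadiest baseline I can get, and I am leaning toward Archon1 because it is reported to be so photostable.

Choosing by reputation could give you the worst baseline of the three. Archon1's photostability comes from laser-lit single cells, whereas your lamp excites it weakly and your columns include everything that fluoresces. Expect dim recordings that lose several percent per sweep, against roughly one or two percent for the others. The evidence is limited, so pilot the candidates first. Record unstimulated three-second sweeps at your working illumination and calculate 100 × (F_start − F_end) / F_start before filtering. Rank them by that, noting resting brightness and absolute loss too.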